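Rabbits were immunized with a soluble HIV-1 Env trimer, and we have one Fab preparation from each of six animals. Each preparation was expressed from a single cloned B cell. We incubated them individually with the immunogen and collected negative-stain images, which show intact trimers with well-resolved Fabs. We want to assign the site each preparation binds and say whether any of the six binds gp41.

Start with how Fab density arises. Each particle carries whichever Fabs bound it, and classification resolves a site only when enough intact particles carry a Fab there.

In serum, many antibodies share the same trimers. Abundant ones may obscure scarce ones or break the trimer apart, so a real response can fall below detection. That is the reason to map serum Fabs separately on the immunogen and a related trimer, then combine the epitopes.

Here, however, each preparation comes from one clone. A tube contains one specificity, so there is no minority response for a dominant one to hide. The resolved density must belong to that Fab, and changing the trimer cannot uncover another antibody.

It follows that the immunogen is sufficient. Classify the particles, reconstruct each complex, dock an Env model and assign the site from the Fab's footprint. Report gp41 binding wherever that footprint includes gp41, within the resolution of negative stain. These assignments describe the six antibodies and do not inventory the rabbits' sera.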